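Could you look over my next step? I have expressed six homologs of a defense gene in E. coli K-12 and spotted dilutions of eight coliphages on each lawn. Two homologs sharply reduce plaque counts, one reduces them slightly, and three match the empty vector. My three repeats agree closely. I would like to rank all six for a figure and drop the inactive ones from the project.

Before ranking or dropping anything, measure multiplication in liquid for all 48 pairs. Plaques can form despite reduced progeny yields, and agreeing repeats share that bias.

Infect equally growing defense and vector cultures at 0.001 to 0.01 phage per cell, in biological triplicate. Harvest at around three hours, with the control amplified at least a hundredfold but still rising. Remove cells and titer on a defense-free host. Within each phage, rank by log10(control titer / defense titer).

Liquid can reveal stronger, more reproducible protection, although that evidence covers one gene family, so show both assays together.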